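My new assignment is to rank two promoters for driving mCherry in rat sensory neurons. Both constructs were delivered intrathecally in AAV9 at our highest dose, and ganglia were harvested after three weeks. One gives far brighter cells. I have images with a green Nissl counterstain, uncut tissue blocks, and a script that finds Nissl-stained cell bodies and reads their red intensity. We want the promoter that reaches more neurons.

Simply running the script could shortchange the stronger promoter while concealing its damage. Intensely expressing neurons can lose Nissl staining, although I'm extrapolating from GFP in mice and must check.

I'll overlay the outlines on unsaturated red images and mark missed, nucleated neurons, using one threshold from untransduced ganglia. For each rat, I'll report 100 × (script positives + additions)/(script total + additions) alongside the uncorrected value.

I also need adjacent hematoxylin and eosin sections, scored blind for satellite cell nodules replacing neurons. Wherever those occur, I'm ranking coverage among survivors and must say so.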